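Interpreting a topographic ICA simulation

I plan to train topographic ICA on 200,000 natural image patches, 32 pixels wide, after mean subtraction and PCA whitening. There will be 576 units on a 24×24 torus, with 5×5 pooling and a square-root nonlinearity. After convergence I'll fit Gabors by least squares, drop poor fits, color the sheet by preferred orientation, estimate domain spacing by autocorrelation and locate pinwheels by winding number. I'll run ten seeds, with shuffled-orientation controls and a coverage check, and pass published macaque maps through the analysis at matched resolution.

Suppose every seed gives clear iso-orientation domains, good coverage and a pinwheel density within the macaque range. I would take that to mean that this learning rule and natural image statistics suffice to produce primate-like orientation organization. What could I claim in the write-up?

What survives between an image patch and a pinwheel count? Mean subtraction removes brightness, and reducing roughly a thousand dimensions to 576 discards the finest detail. That also removes many pixel-grid artifacts, so I see little danger there. Dropping poor Gabor fits could leave holes that disturb winding numbers, but clear domains in every seed make it unlikely that holes create the whole pattern. The torus balances positive and negative pinwheels without dictating their total, and matched resolution makes the macaque comparison reasonable.

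The larger loss comes when each Gabor becomes a color. Its position, frequency and phase disappear. Pooling groups filters whose energies vary together, which can reflect shared position, orientation or scale, and nothing requires one continuous map of visual space. Macaque orientation domains sit within orderly retinotopy, with a full cycle of orientations serving overlapping locations. Your sheet could look similar while successive domains represent quite different parts of the patch. Good coverage shows that the necessary filters exist, but not necessarily that they are arranged that way.

Then the colored sheet becomes a density. The 5×5 pooling supplies local similarity and a characteristic scale, and even a random smooth orientation field with one dominant wavelength has roughly three pinwheels per squared spacing, much like macaques. Shuffling destroys smoothness, so beating that control establishes clustering only. With a rough spacing of eight to twelve units, I would also expect just a dozen to thirty pinwheels per sheet. The density match therefore adds little evidence of specifically primate organization.

I would claim that topographic ICA on natural images, given an imposed sheet and pooling neighborhood, produces orientation domains with macaque-compatible pinwheel density, noting that smooth random maps can match this too. Before saying primate-like, I would add one check, plotting the fitted receptive-field centers across the sheet to see whether orientation cycles within continuous retinotopy. I am confident in the narrower claim and think the broader one carries a substantial risk of failing.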